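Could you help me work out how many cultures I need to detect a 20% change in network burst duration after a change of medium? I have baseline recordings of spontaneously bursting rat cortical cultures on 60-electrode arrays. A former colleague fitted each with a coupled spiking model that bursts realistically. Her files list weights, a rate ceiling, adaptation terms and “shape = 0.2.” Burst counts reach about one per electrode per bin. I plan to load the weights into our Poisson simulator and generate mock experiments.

Copying weights into a Poisson simulator is routine, but here it would probably distort the very durations your sample size depends on. That shape entry suggests negative-binomial counts, so confirm this in her code. Their extra noise falls mainly within bursts and seems to terminate them: the ceiling blunts large counts, while strings of empty bins cut off recurrent excitation. Without it, expect frequent, overlong bursts. A Poisson refit is likely to fail differently, by hardly bursting.

I would proceed in this order.

1. Keep all her parameters. For every electrode and bin, draw a fresh g from Gamma(shape 0.2, scale 5) and give your simulator the mean gλ, where λ is her predicted count.
2. Let each model run on its own spikes, and check durations, sizes, intervals and electrode order against baseline.
3. Repeat without g, since the amount of lengthening is not established.
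4. Build mock experiments from the validated durations, impose your 20% change, include real between-culture and between-session variation, and increase the culture count until power is adequate.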